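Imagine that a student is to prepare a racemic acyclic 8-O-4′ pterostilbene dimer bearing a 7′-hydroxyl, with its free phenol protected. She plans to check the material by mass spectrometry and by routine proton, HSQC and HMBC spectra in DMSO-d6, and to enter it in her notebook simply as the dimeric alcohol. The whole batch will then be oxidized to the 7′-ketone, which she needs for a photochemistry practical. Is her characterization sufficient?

Question 1. When would routine DMSO-d6 spectra be inadequate for an alcohol of this kind?

They would fall short if her work depended on knowing whether it was threo or erythro. Both forms of acyclic 8-O-4′ stilbene dimers give H-7′/H-8′ couplings of about 6–7 Hz in that solvent, and their ROE correlations can match. Someone needing the descriptor would compare the carbon spectra of both isomers under identical conditions, take the one downfield at C-7′ and C-8′ as threo by precedent, and try acetone-d6, which might or might not separate the couplings of a pterostilbene-derived pair.

Question 2. Which feature of her plan determines whether that effort is needed?

The entire batch is destined for the ketone. Threo and erythro describe the relationship between the stereocentres at C-7′ and C-8′, and oxidation turns C-7′ into a planar carbonyl carbon. Only the C-8′ stereocentre remains, so either racemic diastereomer, or a mixture of the two, leads to the same racemic ketone. Her notebook entry makes no claim about relative configuration, and the practical does not depend on it.

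Question 3. What should she do before and after the oxidation?

She should first check that the mass fits the protected dimeric alcohol. She should then find H-7′, H-8′ and their carbons in the proton and HSQC spectra, and use HMBC to check the connectivity. Next, she should look for leftover monomer and other impurities, bearing in mind that a second, closely similar set of signals may be the other diastereomer, which is also usable starting material.

After the reaction, she should confirm that the mass has fallen by two units, that the H-7′ signal has gone, and that HMBC shows correlations to a ketone carbon. These ordinary checks answer everything her purpose requires. She should record the alcohol with its relative configuration unspecified and proceed to the oxidation.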